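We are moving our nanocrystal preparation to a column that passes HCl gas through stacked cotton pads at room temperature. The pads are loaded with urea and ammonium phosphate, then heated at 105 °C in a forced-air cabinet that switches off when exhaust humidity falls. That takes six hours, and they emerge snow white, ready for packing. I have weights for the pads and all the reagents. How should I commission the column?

Ending the cycle on humidity is normal for drying, but it cannot tell you when urea has finished decomposing. Six hours will probably leave most of it behind. With sodium phosphate formulations, such unwashed, undercured cotton turns permanently black as soon as HCl reaches it. Ammonium phosphate probably carries the same risk, though that needs checking, and flowing gas should offer no protection.

Run the cabinet continuously at 105 °C with its exhaust open. Several times daily, weigh marked pads, including the thickest, and divide each weight by that pad's original dry cotton plus dry reagents. Subtracting the urea fraction from one gives a rough destination, although your ammonium salt can also lose ammonia. Wait until the steady fall and its slower tail have both essentially ended. Reserve two to three days, recognizing that this timing comes from a different formulation. Raising the temperature saves time but degrades more cellulose.

Let the pads regain around 6% moisture, then run only a piece from one pad's center. If it blackens, the others need more heating before you pack the column.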